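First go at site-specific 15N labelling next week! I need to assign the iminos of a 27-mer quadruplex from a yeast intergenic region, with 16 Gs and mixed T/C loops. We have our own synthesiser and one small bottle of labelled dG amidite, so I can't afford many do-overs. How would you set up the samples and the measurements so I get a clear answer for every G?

Make 16 strands, each enriched to about 4% at one G, by diluting labelled amidite with unlabelled on a spare port. Rehearse with ordinary amidite to measure priming losses, then run the syntheses back to back under dry conditions, since dissolved dG deteriorates. Reserve some labelled powder for repeats.

First check that the unlabelled 27-mer gives one clean fold, with iminos integrating to 12 protons for three tetrads or 16 for four. Try 20 mM potassium phosphate, 70 mM KCl, pH 7, with 10% D2O and DSS. Settle the pH now, because if loop cytosines pair on an outer tetrad, protonation exchange may erase its iminos near neutrality, making four tetrads look like three. Step the folded sample down to about pH 5 without reannealing. If iminos appear while the remaining fingerprint persists, assign where the count is fullest.

Synthesise at 1 µmol, aim for 0.5 to 1 mM in Shigemi or 3 mm tubes, and desalt and anneal identically. Take one likely tetrad G through to a spectrum before making the rest.

For each sample, record a normal 1D and a 15N-edited 1D HMQC at the same temperature, with nitrogen centred near 145 ppm and a 5.5 ms transfer delay. Allow one to several hours on a cryoprobe, and overlay each pair.

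One peak gives the assignment, while two suggest multiple conformers. A blank may be a loop G or an exchanging imino, so rerun it at 5 to 10 °C, and near pH 5 if cooling fails, before remaking anything. Resolve leftovers with NOESY and a natural-abundance JR-HMBC linking H1 to H8.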